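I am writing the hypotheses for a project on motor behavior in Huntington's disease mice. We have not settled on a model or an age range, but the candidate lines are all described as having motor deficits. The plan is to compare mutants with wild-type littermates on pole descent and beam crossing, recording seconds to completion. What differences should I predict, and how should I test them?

Choose the model and age before writing the prediction, because a blanket hypothesis that mutants take longer may have the wrong sign.

For BACHD mice between 2 and 12 months, predict quicker pole descent despite rotarod deficits, and expect quicker beam crossings with more slips. For N171-82Q mice, predict quicker descent at 6 to 10 weeks but slower descent in males around 14 weeks. By 18 weeks, females may fail to learn the task. For heterozygous zQ175 mice at 6 months, predict slower descent.

Treat these as provisional. They reflect a single laboratory's experience, and others do not consistently agree, so run a small pilot and specify two-sided tests.

Write errors into the hypotheses too, since a mouse that slides down can beat one that climbs properly. Record video, separate starting latency and turning time from total time, and tally slides, falls and slips. Plan an additional analysis restricted to controlled descents, with exclusions listed by genotype. State in advance that finishing sooner with more errors will not be taken as better coordination.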